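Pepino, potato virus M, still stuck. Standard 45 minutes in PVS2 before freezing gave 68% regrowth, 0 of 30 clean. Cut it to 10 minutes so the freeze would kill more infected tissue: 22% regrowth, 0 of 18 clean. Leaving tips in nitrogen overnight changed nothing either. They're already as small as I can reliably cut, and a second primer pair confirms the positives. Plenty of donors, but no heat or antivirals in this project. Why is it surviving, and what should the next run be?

Most likely, PVM is reaching the dome and youngest primordia, the very cells that survive freezing. Shortening PVS2 left those cells underprotected too, so you lost whole tips. Extra time in nitrogen adds nothing, because the damage happens during cooling and warming.

I'd go much longer in PVS2, until only about 3–5% of frozen tips regrow. That stress plus freezing may kill the remaining infected cells, whereas moderate overexposure is unlikely to. It's a tentative potato method, so check it in pepino:

1. Compare donors by RT-qPCR, or diluted cDNA, and choose those with the least virus.
2. Take them through two or three rapid subcultures, two to three weeks apart, transferring only the apex so growth has a chance to outpace infection.
3. Meanwhile, pilot 120, 135 and 150 minutes at 22°C, followed by freezing, and shift the range if needed. Count organised shoots, since many green tips never regrow.
4. Freeze at least 200 apical tips at your current size using the chosen time. Expect a few clean plants at best, and test every regenerant at three months.
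5. If none is clean, recut and refreeze the weakest positives as soon as they have enough usable apices, before the virus rebounds. Keep some unfrozen tips alongside to see whether freezing helps.

Retest negatives three to six months after acclimatisation.

If two cycles neither lower virus levels nor yield negatives, ask someone practised to cut 0.1–0.2 mm meristems, or find a collaborator who can use heat or ribavirin. Tested seedlings are another option if you needn't preserve the cultivar.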